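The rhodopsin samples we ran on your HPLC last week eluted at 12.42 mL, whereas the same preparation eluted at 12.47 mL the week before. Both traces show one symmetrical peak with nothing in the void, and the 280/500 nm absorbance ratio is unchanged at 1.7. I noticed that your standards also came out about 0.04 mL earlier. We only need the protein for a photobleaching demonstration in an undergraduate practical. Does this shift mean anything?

No, the shift says nothing worrying about your rhodopsin, and it is fine to use. The standards moved by 0.04 mL and your sample by 0.05 mL in the same direction, which points to ordinary variation in the column or pump. The single symmetrical peak and empty void show no sign of aggregation, and the unchanged ratio of 1.7 indicates pure pigment with its chromophore intact. There is no need to rerun it.

For the practical, the main risk is bleaching it early:

- Keep aliquots wrapped in foil and on ice, handle them under dim red light, and hold a spare back in case someone opens a tube too soon.
- Aim for a starting absorbance of about 0.2 to 0.5 at 500 nm so the change is easy to measure. A more concentrated tube shows the colour change better by eye.
- Record a dark spectrum, illuminate for 30 to 60 seconds with bright yellow or white light, and scan again. The 500 nm band should fall as one near 380 nm appears.

If some absorbance lingers around 440 to 470 nm, 10 to 20 mM neutralised hydroxylamine gives a cleaner endpoint by converting the photoproducts to retinal oxime, which absorbs near 365 nm.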